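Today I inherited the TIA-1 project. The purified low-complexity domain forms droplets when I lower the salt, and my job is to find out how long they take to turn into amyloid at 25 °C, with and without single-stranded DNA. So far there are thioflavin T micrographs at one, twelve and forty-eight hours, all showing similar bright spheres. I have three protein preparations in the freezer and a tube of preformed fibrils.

Those spheres cannot give me a time. Their glow at one hour may just reflect dye held still in a viscous liquid, and their sameness at forty-eight hours is compatible with fibrils having formed. I should leave brightening out of my definition of conversion altogether.

What I need is the fluorescence of the entire sample, starting as the salt drops. I'll use 20 µM dye in a sealed plate, exciting at 440 nm and collecting at 485 nm every 15 minutes. The fibril stock will let me choose a gain that avoids saturation. Blanks get dye, plus DNA where appropriate.

Once a trace has clearly risen and flattened, its half-time is the moment the corrected signal equals (F0 + Fplateau)/2, where F0 belongs to the fresh condensates. I'll repeat this with all three preparations. A few wells will receive fibril seeds, which ought to bring that moment forward.

I'll also book the electron microscope for negatively stained fresh and aged samples, including one aged without dye. A persistent rise plus newly formed, unbranched fibrils will settle it, even if every droplet stays round.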